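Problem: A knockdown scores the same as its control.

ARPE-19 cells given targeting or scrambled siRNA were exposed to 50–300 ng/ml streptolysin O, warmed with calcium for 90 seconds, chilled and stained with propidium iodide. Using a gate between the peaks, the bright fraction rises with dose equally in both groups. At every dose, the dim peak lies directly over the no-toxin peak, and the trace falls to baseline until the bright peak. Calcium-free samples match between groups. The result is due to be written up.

A hasty report of normal repair would be wrong if slightly leaky cells were sitting beneath the gate. That happens when partial resealing pushes the dim peak to the right or produces intermediate cells, and it calls for a gate at the edge of the no-toxin population. A single gentle dose with long recovery can also conceal slow repair.

Here the dim peaks coincide with the no-toxin peak and the interval above them is empty. Repair is behaving as all-or-none, even with brief recovery and doses that make controls fail. Moving the gate would classify essentially the same cells.

Action: Keep the valley gate and apply it to all tubes. Plot the bright percentage against dose, with the variation between independent experiments. To remove background death, calculate 100 × (P − P₀)/(100 − P₀), using the bright percentages with toxin (P) and without it (P₀). Report that the knockdown caused no detectable resealing defect under these conditions.

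Experience with this assay varies among laboratories, so check the conclusion in attached cells under a microscope.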